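Read hastily, DNA from ancient dental plaque suggests that a gum bacterium acquired its virulence genes recently. In fact, many old sequences belong to a sister species that lacks those genes and gets filed under the same name. The apparent evolution reflects which species was sampled.

A similar error can make a shortened DNA replication origin look stronger. Its activity is measured at one spot on a peak of newly copied DNA, and shortening moves that spot uphill. In each case, the label stays the same while the thing sampled changes.

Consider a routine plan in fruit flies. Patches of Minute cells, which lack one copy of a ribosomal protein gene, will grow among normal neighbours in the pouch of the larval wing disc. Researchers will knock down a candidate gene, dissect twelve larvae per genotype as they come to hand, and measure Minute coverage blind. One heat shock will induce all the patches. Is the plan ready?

"Larvae", like that bacterial name, covers two populations, and their proportions can move between groups as the measured spot moves between origins. Twelve larvae could easily include eight females in one group and four in the other. Extra females in the knockdown would mimic rescue, and extra males would mimic harm.

That direction is a particular fact about this tissue, and its cause is unknown. Minute cells cover substantially less of the pouch in males, yet die at no detectably different rate along patch borders. Neutral patches show no gap, and moving the inducing enzyme's gene off the X chromosome doesn't close it.

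Before running the plan, add two steps. Sex the larvae and compare coverage within one sex, then separately count the fraction of Minute cells dying within two cell diameters of normal neighbours.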